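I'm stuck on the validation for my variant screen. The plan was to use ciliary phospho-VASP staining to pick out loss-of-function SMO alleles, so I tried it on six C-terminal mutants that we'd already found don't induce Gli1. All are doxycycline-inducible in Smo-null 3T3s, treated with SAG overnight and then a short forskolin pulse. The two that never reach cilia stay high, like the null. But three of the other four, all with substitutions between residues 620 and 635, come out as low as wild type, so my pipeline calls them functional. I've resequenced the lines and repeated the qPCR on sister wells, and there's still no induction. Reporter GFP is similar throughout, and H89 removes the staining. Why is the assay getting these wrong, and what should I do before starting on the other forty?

The staining is probably right, but it measures something different from Gli1 induction. Residues 620 to 635 lie in SMO's PKA pseudosubstrate region, where mutants such as W622A/R632A/R633A can abolish transcription yet still suppress ciliary phospho-VASP. They may retain some PKA inhibition, have a partial defect the reporter misses, or fail at another step. This may not hold across alleles and expression levels, so check both readouts for each variant.

Before scaling up, run all four ciliary mutants, wild type and the null with and without SAG. Add A635S as a control for impaired suppression, since PKA probably phosphorylates and releases it, though it may not reach the null level. Titrate doxycycline down and match ciliary SMO levels, since overexpression can mask weakened PKA binding, and try forskolin and SAG dose series in case your doses hide partial defects. Pertussis toxin (100 ng/ml overnight) and GPR161 staining can wait. Gi/o is an unlikely explanation, and neither result would change the screen.

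For the other forty, make transcription the primary screen, using Gli1 qPCR or a GLI luciferase reporter after 24 to 48 hours of SAG. Even if lower doxycycline separates these three, I wouldn't let low phospho-VASP alone call an allele functional.

Keep the staining and ciliary SMO localization as secondary assays. They will sort inactive alleles into those that miss the cilium, those that arrive but suppress the reporter poorly, and those that suppress it without inducing Gli1. Your three are useful reference alleles for that last class.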